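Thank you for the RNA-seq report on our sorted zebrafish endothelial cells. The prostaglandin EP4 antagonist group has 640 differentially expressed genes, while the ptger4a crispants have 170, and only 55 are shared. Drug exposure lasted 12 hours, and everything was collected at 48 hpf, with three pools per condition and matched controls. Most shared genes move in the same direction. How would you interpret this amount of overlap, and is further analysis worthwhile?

The overlap is meaningful, and a modest reanalysis is worthwhile. Assuming about 15,000 tested genes, chance would give roughly seven shared genes, so 55 is a seven- to eightfold enrichment and covers a third of the crispant list. With the directional agreement, this supports a shared response, although it does not show that all the drug's effects are on target.

Incomplete overlap is expected. With three pools, many real changes will pass the cutoff in only one comparison. The drug also acts acutely and may inhibit other EP4 paralogs or unrelated targets, whereas crispants are mosaic and have had two days to compensate.

I would do the following with the existing data.

1. Plot drug against crispant log2 fold changes, each relative to its own control. If the 585 drug-only genes trend the same way in crispants, a weaker genetic effect is likely. A flat trend suggests a distinct response.

2. Test the drug's upregulated and downregulated sets for enrichment in the full ranked crispant results, then compare pathways. This depends much less on cutoffs.

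3. Check sample clustering and editing efficiency, since one poorly edited pool could shorten the list considerably. Look for indels in reads spanning the guide sites, because ptger4a transcript abundance is an unreliable measure of knockout.

4. Examine the drug-only genes for stress, xenobiotic metabolism, developmental delay and contaminating cell markers, and check whether other ptger4 paralogs are expressed in your cells.

If the fold changes broadly agree, take the concordant shared genes forward and validate five to ten by qPCR in fresh pools. More sequencing is unlikely to be necessary.

If a distinct drug response remains, the most informative experiment is to treat ptger4a mutants or highly edited crispants with the antagonist. Changes that still occur without the receptor point to another paralog or an off-target effect, and a chemically unrelated EP4 antagonist would help separate those.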